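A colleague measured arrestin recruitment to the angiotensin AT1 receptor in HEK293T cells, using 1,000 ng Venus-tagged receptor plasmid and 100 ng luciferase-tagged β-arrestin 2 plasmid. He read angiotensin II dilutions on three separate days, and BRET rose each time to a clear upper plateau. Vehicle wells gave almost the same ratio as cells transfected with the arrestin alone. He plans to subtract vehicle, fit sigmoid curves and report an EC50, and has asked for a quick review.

The plan is sound. A tenfold excess of receptor DNA causes trouble when the receptor is spontaneously active enough to recruit arrestin before ligand arrives, as P2Y1 can. Resting BRET then sits well above the donor-only value, the agonist response is squeezed, and receptor expression has to come down.

Here the vehicle wells match the donor-only cells. There is therefore no appreciable basal recruitment using up the response, and he can keep his transfection as it is.

He should divide acceptor emission by donor emission in each well and subtract that day's mean vehicle ratio. He can then fit ΔBRET against log angiotensin II concentration with a four-parameter logistic curve, treating each day separately. After the ordinary checks that both plateaus are defined and the residuals show no trend, he should average the three log EC50 values and give a confidence interval. The report should state the plasmid amounts and reading time, since potency depends on assay conditions. No further experiment is needed for this question.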